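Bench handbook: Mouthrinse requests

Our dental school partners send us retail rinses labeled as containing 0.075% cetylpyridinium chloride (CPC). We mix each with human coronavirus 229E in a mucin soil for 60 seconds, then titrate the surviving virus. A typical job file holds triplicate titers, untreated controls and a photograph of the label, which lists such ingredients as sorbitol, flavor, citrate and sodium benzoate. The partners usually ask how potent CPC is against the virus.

Answering this requires testing CPC itself, because a rinse can perform far worse than its active ingredient. Close triplicates cannot expose that bias.

1. Read the whole label for aromatic or hydrophobic anions. Benzoate suppresses CPC and can cost a couple of logs of inactivation.
2. Run the rinse, CPC alone, CPC plus each suspect and, ideally, the CPC-free vehicle. This is the essential step, since an ingredient that kills nothing can still inhibit. Match concentration, pH, soil and time so that only composition differs.
3. Stop exposure on size-exclusion columns, then check recovery and cytotoxicity, which set the measurable range.
4. Calculate log10(control titer / treated titer) from identically processed controls. An addition that lowers this beyond replicate scatter is an antagonist. If both treatments reach the detection limit, dilute or shorten exposure, because the limit can conceal differences.
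5. Compare the rebuilt mixture with the rinse. Any remaining gap suggests another interaction or a different CPC content.

The benzoate evidence is limited to small laboratory experiments on one virus strain, so measure the effect for each job.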